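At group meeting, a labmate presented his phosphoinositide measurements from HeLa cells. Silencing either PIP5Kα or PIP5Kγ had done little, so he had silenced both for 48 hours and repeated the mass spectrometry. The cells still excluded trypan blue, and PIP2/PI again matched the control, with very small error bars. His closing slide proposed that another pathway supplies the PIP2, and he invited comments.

The slide is premature. Silencing both isoforms can lower PI in living cells, and a matching PIP2 loss leaves a precise, flat ratio. Whether his cells respond this way needs checking. He should compare PI, divided only by its internal standard, across identically seeded cultures, alongside cell counts. If the confidence interval allows a consequential drop, he should normalize PIP2 to its standard and independently measured input. Should scatter then swamp the change, he must call it undetermined and titrate a pan-PIP5K inhibitor for about 30 minutes, measuring PI again.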